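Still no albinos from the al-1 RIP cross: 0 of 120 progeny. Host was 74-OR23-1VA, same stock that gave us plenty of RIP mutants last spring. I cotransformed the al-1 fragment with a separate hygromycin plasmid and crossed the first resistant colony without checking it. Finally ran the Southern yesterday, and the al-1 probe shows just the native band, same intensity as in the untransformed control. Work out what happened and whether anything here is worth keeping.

Your transformant almost certainly took up the hygromycin plasmid without the al-1 fragment. An ectopic copy should have given an extra band or a stronger native one. With no duplication, RIP had nothing to act on, so the host isn't at fault.

Discard the cross and progeny, but keep the host, plasmid, probe and any other resistant colonies.

1. Screen 10 to 20 resistant colonies for an extra copy. If you must retransform, use a three- to fivefold molar excess of al-1 fragment, or clone it into the marker plasmid.
2. Favor pale or white colonies, since quelling indicates extra al-1 copies, though orange ones can carry them too.
3. Purify two or three, confirm by Southern and cross them.
4. Collect late spores, which show more RIP.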